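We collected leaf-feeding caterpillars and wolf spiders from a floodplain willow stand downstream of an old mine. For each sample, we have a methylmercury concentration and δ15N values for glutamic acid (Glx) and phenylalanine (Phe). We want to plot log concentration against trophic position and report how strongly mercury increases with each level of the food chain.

A hasty plot would put the spiders about 0.75 levels too low, exaggerating biomagnification. The Glx−Phe difference, D, starts near −8.4‰ in willow and gains 7.64‰ per ordinary step. Spiders appear, on limited evidence, to add only 1.89‰. A spider at trophic position TP carries TP − 2 ordinary steps plus its own:

D = −8.4 + 7.64 × (TP − 2) + 1.89

Rearranging gives the position to plot:

TP = 2 + (D + 8.4 − 1.89) / 7.64

For caterpillars, keep TP = 1 + (D + 8.4) / 7.64.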